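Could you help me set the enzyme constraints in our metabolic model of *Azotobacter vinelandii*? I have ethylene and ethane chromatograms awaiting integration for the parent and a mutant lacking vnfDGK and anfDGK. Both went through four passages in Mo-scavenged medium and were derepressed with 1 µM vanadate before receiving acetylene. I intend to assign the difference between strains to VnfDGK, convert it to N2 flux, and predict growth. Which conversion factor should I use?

Hold off on converting, because that difference does not measure VnfDGK. Your mutant may produce as much ethylene as its parent, with about 0.6% ethane in both. It accumulates abundant NifDK, plausibly carrying FeV-co, whereas the parent may contain little NifDK. Subtraction could assign zero flux to an enzyme doing most of the parent's work.

I would proceed in this order.

1. Integrate each strain separately, correcting only with cell-free blanks.
2. Assay ΔnifDK and Mo-replete cultures alongside them. Verify genotypes, and compare NifDK, VnfK and VnfG by immunoblot, since ethane cannot apportion activity among proteins.
3. Determine cellular Mo by ICP-MS. Multiply pmol per mL at OD600 1 by 0.2 to estimate the ethylene rate it could support. For example, 0.5 pmol explains about 0.1 nmol/min, far below an expected rate approaching 2.
4. Allow provisional Mo-independent NifDK activity in the mutant model. Support for FeV-co insertion is indirect, and testing it requires vanadium-free cultures and analysis of purified NifDK.
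5. Constrain nitrogen flux with 15N2 incorporation and check growth directly. Matching ethylene rates do not guarantee matching fixation.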